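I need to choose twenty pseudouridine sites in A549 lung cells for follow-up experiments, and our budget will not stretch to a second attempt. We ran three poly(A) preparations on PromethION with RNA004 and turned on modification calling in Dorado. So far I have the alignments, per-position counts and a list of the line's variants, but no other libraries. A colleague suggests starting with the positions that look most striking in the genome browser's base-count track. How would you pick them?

Sequence an unmodified control, then pick sites by how far their Dorado occupancy exceeds its background. The base-count track highlights mismatches, which were informative with RNA002. Under RNA004, even complete pseudouridylation can leave that track nearly blank, and a modest 10% U-to-C cutoff could eliminate your best candidates. A conspicuous C may instead be a variant or an alignment error, so never tally it as modified.

Begin by transcribing A549 cDNA in vitro with unmodified nucleotides. Sequence the product and apply exactly the Dorado model and thresholds used for your cells. Until that is done, any shortlist is provisional.

In the cellular data, discard known variants. Count as valid only reads that agree with the reference and receive a modified or canonical classification, and demand at least 20 per position.

Look up the nine reference bases centred on each position, as that is the window the pore model covers. Then calculate:

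score = modified reads/valid reads − the control's modified fraction for that 9-mer.

Order the sites scoring at least 20% from highest to lowest. A raw 30% over a 25% background is probably an artefact, whereas the same value over 1% passes with no mismatch at all.

Check the cutoff by multiplying the number of positions examined by the binomial probability that background alone would pass. Systematic errors will be additional to that estimate.

Treat as uncertain anything with sparse coverage, low-complexity surroundings or another suspected modification within five bases. Positions rich in C but weak in Dorado need a separate investigation.

Choose your twenty from the top, favouring those also found by chemical mapping in A549. Only independent support of that sort earns high confidence, since all three preparations can share an error. An unmapped site may still be real.

Laboratories disagree on how well this works, and some contexts may still miscall strongly. Try matched modified and unmodified oligonucleotides for your leading choices before spending the budget, and remeasure background if you switch models.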